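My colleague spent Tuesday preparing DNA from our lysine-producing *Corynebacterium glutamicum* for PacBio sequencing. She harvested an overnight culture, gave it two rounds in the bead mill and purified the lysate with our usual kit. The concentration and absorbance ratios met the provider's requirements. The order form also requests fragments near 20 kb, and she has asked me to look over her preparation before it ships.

Run a gel before shipping, because milling can reduce this DNA to 2–8 kb. If it is short, detergents alone are unlikely to rescue the extraction. Lyse fresh cells with Zymolyase in buffer containing SDS, Triton X-100, Tween-80 and DTT, for 30 minutes at 50°C and then 3 hours at 37°C. This can free fragments around 20 kb. Although the bacterium lacks yeast glucan, Zymolyase also carries protease, which may explain the effect. Support is limited to one isolate, so include an enzyme-free tube.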